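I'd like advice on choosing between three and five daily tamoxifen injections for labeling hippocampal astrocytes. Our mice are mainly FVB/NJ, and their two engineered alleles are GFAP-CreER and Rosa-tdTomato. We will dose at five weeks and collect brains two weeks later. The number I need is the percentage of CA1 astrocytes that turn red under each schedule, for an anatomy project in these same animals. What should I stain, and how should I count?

A standard glial co-stain will answer this. A wider search matters when a driver is about to delete a new set of tumor suppressors. One GFAP-CreER line reaches rare skin endothelial cells and gives angiosarcoma when Pten, Trp53 and Ptpn12 are removed, so that kind of project calls for CD31 staining of vessels. Your mice only switch on a reporter, and your measurement is a fraction of astrocytes. A labeled skin cell would enter neither its numerator nor its denominator.

1. Randomize animals between the schedules, balancing sex and litter. Include vehicle-treated mice to measure recombination without tamoxifen and Cre-negative mice to establish background.

2. Collect tissue at the same interval after the last injection in both groups. Perfuse, postfix and cryoprotect all brains alike.

3. Cut coronal sections and take an evenly spaced series through CA1, beginning at a random section.

4. Stain for an astrocyte marker such as SOX9 or S100β, using a fluorophore well separated from tdTomato, and add DAPI. Nuclei and cell bodies are easier to count than GFAP-positive processes.

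5. Choose fields without viewing the red channel, and collect confocal stacks with constant settings. Sample the same layers in each mouse.

6. With the schedule concealed, mark the astrocytes first. Then score each cell body for tdTomato, taking care not to count a red process from its neighbor.

7. For each mouse, divide double-positive cells by all marker-positive cells and multiply by 100. Compare the schedules using mice as the replicates, and report the vehicle value alongside them.

Decide beforehand how much coverage the anatomy project needs. Use three injections if they reach it, and otherwise choose five if the extra doses improve labeling.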